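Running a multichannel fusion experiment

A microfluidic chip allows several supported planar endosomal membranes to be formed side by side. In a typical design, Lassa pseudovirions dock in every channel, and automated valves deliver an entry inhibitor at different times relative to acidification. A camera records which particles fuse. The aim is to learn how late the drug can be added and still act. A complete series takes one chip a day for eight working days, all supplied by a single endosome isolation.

Most workers would begin by freezing one aliquot per chip at −80 °C. This risks the entire isolation. Thawed endosomes can form membranes that lack their usual smoothness and fail to support fusion, possibly because freezing interferes with bilayer assembly. Particles still dock normally, so the failure is easily blamed on the acid valve or credited to the drug. Refrigerated endosomes remain usable for up to two weeks, losing roughly a quarter of their ability to support fusion.

1. Arrange storage at 4 °C before harvesting the cells, and tell everyone handling the endosomes not to freeze them. This step matters most, since later checks can only reveal the loss.
2. Fit all chips into fourteen calendar days. Form membranes as each chip is needed, because the storage window applies to the endosome suspension. Plan further isolations for biological replicates.
3. Run a baseline chip while the material is fresh. Inspect its membranes for smoothness and calculate efficiency as fused particles divided by docked particles.
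4. Reserve a vehicle channel on each later chip and repeat both checks. If particles bind there but scarcely fuse, examine the membrane and ask whether the stock froze.
5. For each addition time, calculate inhibition as 1 − (drug channel efficiency / vehicle channel efficiency). Comparing with the baseline chip would count aging as drug action.
6. Set the number of particles to record from the current vehicle efficiency. A loss of a quarter calls for about a third more. Replace the stock if the loss becomes much greater.

Support for these storage figures is narrow, and they may not carry over to other viruses or cell sources. Use them for planning only, and let the vehicle channels show how your material behaves. If freezing is unavoidable, with or without a cryoprotectant, first compare a small thawed portion with unfrozen endosomes from the same isolation for both appearance and fusion.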